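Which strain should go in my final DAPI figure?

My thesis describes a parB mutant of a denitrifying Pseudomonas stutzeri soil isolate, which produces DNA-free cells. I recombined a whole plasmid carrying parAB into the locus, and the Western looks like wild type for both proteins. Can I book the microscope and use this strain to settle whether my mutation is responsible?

Restore the native locus first, and make that revertant your deciding strain. Select a second crossover, rebuilding with sacB if necessary, and verify by PCR and sequencing that plasmid, duplication and mutant allele are lost. Image it beside identically grown parent, mutant and integrant.

Your Western cannot promise rescue. P. aeruginosa parB integrants can look normal for ParA and ParB yet keep their segregation and motility defects. That is thinly documented and your species may differ, but an uncorrected integrant alone would not clear your mutation of blame.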